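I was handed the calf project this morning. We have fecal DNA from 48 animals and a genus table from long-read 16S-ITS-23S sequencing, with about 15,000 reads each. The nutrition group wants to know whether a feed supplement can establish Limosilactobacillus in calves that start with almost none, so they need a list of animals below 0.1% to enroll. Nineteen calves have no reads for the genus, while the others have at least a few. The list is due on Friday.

What would enrolling those nineteen assume? Three divided by 15,000 is 0.02%, comfortably under the cutoff. But the bound is really 3/(N × r), with N reads and relative recovery r, and nobody has measured r. This kind of sequencing can return nothing for a genus making up a tenth of a community. The positive calves don't reassure me, since a workflow can find a genus in one sample and lose it in another. I could enroll well-colonized animals and later credit the supplement.

So eligibility needs its own measurement. I'll run genus-specific and total bacterial qPCR on the same DNA, with known positives and extraction blanks. Any signal clearly above the blanks overturns the sequencing zero. A calf qualifies if its measured share of 16S copies, or the validated detection limit for a negative, is below 0.1%.

Labs' experiences differ, and our workflow may be fine, so I'll also put a mock community of calf isolates through it. If the qPCR isn't ready by Friday, the nineteen go out as "not detected, eligibility unconfirmed," without a percentage.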